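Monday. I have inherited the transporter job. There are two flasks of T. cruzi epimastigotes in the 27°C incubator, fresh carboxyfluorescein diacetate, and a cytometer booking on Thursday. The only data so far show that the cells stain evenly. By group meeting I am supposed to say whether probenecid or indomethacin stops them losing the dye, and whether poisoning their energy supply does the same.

My instinct is to use their usual incubator, but I could not trust a negative from it. At 27°C the controls probably shed dye so slowly that blocked cells barely stand out. At 37°C the shifted fraction can be several times larger. I will make 37°C my detection arm and run 27°C alongside, which also checks whether our strain behaves this way.

Timid doses would hide the effect too. I will titrate around 7.5 mM probenecid and 600 µM indomethacin in RPMI, with 200 µM MK-571 as my more selective inhibitor. Azide tubes get 40 mM for an hour beforehand in glucose-free PBS, and stay in PBS like their controls.

I will load a million cells per tube with 5 µM dye for 30 minutes, ice an aliquot, spin, and allow 30 minutes in prewarmed dye-free medium, with transport inhibitors present throughout. Then everything goes into cold PBS.

Each matched control sets its own 95th-percentile gate, and I subtract its positives. Before believing any shift, I must check loading in the iced aliquots and viability at 37°C.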